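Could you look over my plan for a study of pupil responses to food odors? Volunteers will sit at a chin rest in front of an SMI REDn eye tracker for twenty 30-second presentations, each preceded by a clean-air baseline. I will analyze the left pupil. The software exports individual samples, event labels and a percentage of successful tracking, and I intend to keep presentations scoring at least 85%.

A tracking percentage can count missing signal as tracked. In head-free SMI RED250 recordings processed with BeGaze, long gaps get labeled as blinks, and a near-perfect score can conceal losing about a third of one eye's data. Whether your setup does this is unsettled, but if so, you would keep badly incomplete presentations.

For every presentation and baseline, divide the number of positive, non-blink left-pupil samples by duration times sampling rate, and find the longest blink. If ordinary blinking explains any shortfall, keep your screen. Otherwise, start by excluding blinks' entire presentations when they exceed 5,000 ms (500 ms in baselines), then recheck coverage.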